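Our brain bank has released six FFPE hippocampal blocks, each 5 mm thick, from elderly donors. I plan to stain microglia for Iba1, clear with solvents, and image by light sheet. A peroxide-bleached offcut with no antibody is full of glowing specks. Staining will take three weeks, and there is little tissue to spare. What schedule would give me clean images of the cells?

Schedule a copper sulfate quench between bleaching and your first antibody. It is tempting to save it until after staining, as people do with sections, but in cleared blocks that sacrifices Iba1 signal along with the specks, which are probably lipofuscin. Washing may not bring the signal back. An early quench will outlast your three weeks of staining.

Once the blocks are dewaxed, delipidated, rehydrated, and bleached, wash them in PBS twice for an hour. Shake them gently in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours at room temperature, protected from light. Repeat the two washes and add an overnight one. Then permeabilize, block, and stain at 37°C, feeding in antibody gradually. Finish with washing, tetrahydrofuran dehydration, dichloromethane, and dibenzyl ether.

Other groups have had mixed outcomes, and the size of the loss is uncertain, so try offcuts first. Compare pretreated and untreated pieces, each with a no-primary control, at one exposure. At both surface and core, look for lower background with undiminished background-subtracted Iba1 signal.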